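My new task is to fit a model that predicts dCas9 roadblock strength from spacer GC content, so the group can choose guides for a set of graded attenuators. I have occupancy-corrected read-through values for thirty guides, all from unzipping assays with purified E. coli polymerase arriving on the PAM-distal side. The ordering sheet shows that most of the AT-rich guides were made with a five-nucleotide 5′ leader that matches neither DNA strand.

I need to separate leader from GC content before fitting. An unpaired 5′ tail weakens this block, probably by helping the guide peel off as polymerase rezips the DNA. Correcting for occupancy leaves that effect in, so my model would blame AT-rich spacers for it and mispredict the attenuators. I will fit only leaderless guides and remake the AT-rich ones to restore the range. The tail evidence is too thin for a standard correction, so I will measure several with and without leaders. Any extension meant to tighten an attenuator should pair with the displaced strand.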